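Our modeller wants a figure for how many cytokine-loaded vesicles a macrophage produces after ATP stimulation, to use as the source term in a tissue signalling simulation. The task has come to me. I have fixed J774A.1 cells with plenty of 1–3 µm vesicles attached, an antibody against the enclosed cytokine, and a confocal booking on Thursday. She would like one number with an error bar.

I should stain with only a trace of detergent and give her the count as a minimum. That means 8 minutes at room temperature in PBS with 0.0015% SDS and 0.0006% Triton X-100, followed by one careful PBS wash. The block, antibodies and remaining washes get no detergent.

Standard 0.1% Triton could leave good-looking cells and a source term near zero. Fixed vesicles can come away even in 0.01% SDS plus 0.004% Triton.

The mild treatment can still cost roughly half of them. If her predicted signal scales with vesicle number, it could be about twofold too low, and an error bar from replicates would never reveal that bias.

Because that loss is only loosely known, I won't simply double my answer. I will divide transmitted-light vesicles per cell after staining by the same count beforehand. She can then run the model with both the stained count and that count divided by retention. The second value assumes that loaded and empty vesicles detach equally, and neither includes vesicles released before fixation.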